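An electrophysiologist would naturally assume that resting two brain slices equally makes their comparison fair. But the ability to weaken synapses develops over hours after cutting, and more slowly in old rats, possibly through changes in calcium. An age deficit seen at four hours has largely vanished by six.

A parasitologist might equally trust an empty well after a week. Yet some Toxoplasma mutants survive drug treatment while growing too slowly to make visible holes in a cell layer until about day twelve. In each field, a clock set by the robust specimen makes the slower one look incapable.

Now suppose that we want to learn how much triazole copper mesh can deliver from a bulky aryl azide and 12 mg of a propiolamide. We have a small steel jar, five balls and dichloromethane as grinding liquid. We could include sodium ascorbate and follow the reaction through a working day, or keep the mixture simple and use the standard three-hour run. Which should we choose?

Once more we are asking about capacity, and a routine stopping time may tell us only about pace. Our crowded reactants are the aged slice or the lagging parasite, and opening the jar is the assay. Stop early and we will blame the mesh for a yield it was never given time to reach.

Biology cannot tell us about the ascorbate, however. You simply have to know that this reductant helps even with copper metal, possibly by keeping released copper in its active state. Expect roughly three times the early yield, and up to about eight times when you also mill longer, though those sizes rest on very few runs. So take the first option. Load one equivalent of ascorbate, 1.5 of stability-checked azide and 96 mg of mesh, mill at 30 Hz, and measure at three, six and eight hours, carrying on until the curve flattens.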